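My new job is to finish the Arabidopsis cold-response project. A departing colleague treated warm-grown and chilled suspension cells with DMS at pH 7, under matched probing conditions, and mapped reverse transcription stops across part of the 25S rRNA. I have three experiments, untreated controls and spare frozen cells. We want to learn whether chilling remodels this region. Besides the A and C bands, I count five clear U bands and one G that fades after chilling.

The natural first move would be to blank everything except A and C, or else call the five uridines distorted structure. Blanking loses data, and the structural claim is premature. Cellular rRNA carries pseudouridine, which reads as U and appears more reactive toward DMS. The evidence is narrow and results differ among labs, so I need to test it in these plants.

First I will record every U and G stop that consistently beats the untreated control, and plot them separately. Only the folding input gets G and U set to missing. I will also look up the five positions in plant rRNA modification maps.

Next comes carbodiimide mapping. About 30 micrograms of total RNA from cells never given DMS goes into 0.17 M CMCT in denaturing urea-bicine-EDTA, near pH 9, for 10 minutes at 37 °C. After precipitation, it gets four hours at 37 °C in 50 mM sodium carbonate plus 2 mM EDTA, pH 10.4. That clears G and U, leaving adducts on pseudouridine N3. I will run extensions beside a sample without CMCT. Stops at most Gs and Us would suggest incomplete reversal, and positions with strong natural stops must stay unassigned.

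If both assays hit a site, I will call it a probable accessible pseudouridine. CMCT alone suggests one shielded in cells. DMS alone could be ordinary U in an odd environment. Silence proves neither pairing nor lack of modification. Should the mapping fail, I can only report possible pseudouridines, with local environment as the alternative.

For further support, I can probe an unmodified transcript and extracted cellular RNA after identical refolding. Bands unique to the cellular RNA would favor modification. I need both, because extraction leaves pseudouridines in place.

Finally, U and G stay in the cold comparison, with a cutoff of 1.5-fold averaged over the three experiments. That fading G might reflect protein binding, though it cannot establish direct contact.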